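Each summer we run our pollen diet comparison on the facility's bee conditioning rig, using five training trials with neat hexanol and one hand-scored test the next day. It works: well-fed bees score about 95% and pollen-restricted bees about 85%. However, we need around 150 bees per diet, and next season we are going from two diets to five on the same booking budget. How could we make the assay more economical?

Make the task harder. Five trials with neat hexanol push both diets towards the ceiling, compressing the difference. If the same underlying effect gave about 65% versus 40%, you would need roughly 60 bees per diet, so five diets would fit your present 300.

1. Pilot one, two and three training trials with 1% hexanol in mineral oil, using about 20 well-fed bees each. Choose the setting giving 60 to 70% recall, then confirm that your existing diets separate. Fewer trials also save rig time, but keep three spaced trials if consolidated long-term memory is your interest.

2. Get more from each bee by testing unrewarded at 0.01%, 0.1% and 1%, in ascending order, ten minutes apart. Include solvent and a novel odour to check specificity. Dilute tests are also your fallback if lighter training proves erratic.

3. Film the tests and score extension latency and duration blind, since these can separate bees that all count as responders.

4. Run all five diets in every session, with several cages per diet, and include bee, cage and day in a mixed model. Check sucrose responsiveness beforehand, because diet can alter motivation.

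Intermediate diets will differ less, and ten pairwise comparisons would cost power, so plan a single trend test if the diets form a series, or otherwise compare each with one control.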